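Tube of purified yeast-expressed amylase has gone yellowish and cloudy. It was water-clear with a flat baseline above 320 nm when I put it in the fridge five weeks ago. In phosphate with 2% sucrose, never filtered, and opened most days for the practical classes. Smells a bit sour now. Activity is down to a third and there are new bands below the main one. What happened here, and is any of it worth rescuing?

Something has almost certainly grown in it, and I'd throw it out. Unfiltered phosphate and sucrose, opened daily, will support bacteria or yeasts even in the fridge. Growth explains the cloudiness and colour, fermentation gives the sour smell, and microbial proteases account for the smaller bands and much of the lost activity.

If you want confirmation, spot some on pH paper and look at a drop under the microscope at 400 times or more. Cells would settle it, and the pH may have fallen. Don't sniff it again, and disinfect or autoclave it before disposal.

Filtering would remove the cells but leave their proteases, and possibly their own amylases, so even the remaining activity is suspect. Only if it were irreplaceable would I spin it, filter it and repurify it cold with protease inhibitors the same day. For an imminent class, bought amylase is easier, diluted to give your usual reaction time.

Pass the next batch through a 0.22 µm low-binding filter into sterile tubes, one per practical, and freeze at −80°C, checking that a trial aliquot survives thawing. Alternatively, keep it in 50% glycerol at −20°C. If it's an alpha-amylase, consider 20 mM HEPES at pH 7 with 50 mM NaCl and 1 mM calcium chloride, since calcium stabilises the enzyme and precipitates with phosphate.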